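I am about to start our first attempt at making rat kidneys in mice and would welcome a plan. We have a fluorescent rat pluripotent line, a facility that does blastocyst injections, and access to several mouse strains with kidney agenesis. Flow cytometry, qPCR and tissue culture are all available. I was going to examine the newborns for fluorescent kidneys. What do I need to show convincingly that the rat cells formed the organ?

The essential change is to collect at E13.5. Rescue needs approximately 30–40% rat cells in the tail, and embryos with that much are unlikely to live beyond E14.5. By birth you could have lost every success, and even E14.5 leaves no margin.

1. Use Osr1-null hosts, which rat cells are known to rescue. They lack both nephron progenitors and ureteric bud, while Sall1 loss vacates only the first and Ret loss only the second.
2. Transfer into E2.5 recipients and dissect eleven days later. Log viability and kidney number, and genotype every host. Non-null chimeras occasionally lack kidneys too, so appearance is no guide to genotype.
3. Dissociate each tail and measure its labelled fraction by flow cytometry. Avoid lung, which does not track the kidney. Verify the tail–kidney relationship in non-null littermates, because rescued kidneys are enriched for donor cells.
4. Plot kidney number against tail percentage for each genotype. Your threshold lies between the lowest null value with kidneys and the highest without.
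5. Divide nulls with kidneys by live null chimeras, reporting those above and below the threshold separately. If no null gets to about 30–40%, missing kidneys leave the question open.
6. Keep some kidneys on filters in DMEM with 10% serum for five to seven days, then stain for WT1, PAX2 and LTL. This supplies the evidence of differentiation you wanted from newborns.
7. Test other kidneys by species-specific RT-qPCR, since fluorescence can hide unlabelled host cells. Normalise mouse transcripts to mouse Gapdh. Expect little mouse Six2 or Ret relative to non-null chimeras, with mouse Foxd1 persisting in the mixed stroma.

The threshold and survival limit come from sparse evidence, so check them against your own plot and viability records. Limit your claim to kidney formation and differentiation, as function and survival after birth remain unproven.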